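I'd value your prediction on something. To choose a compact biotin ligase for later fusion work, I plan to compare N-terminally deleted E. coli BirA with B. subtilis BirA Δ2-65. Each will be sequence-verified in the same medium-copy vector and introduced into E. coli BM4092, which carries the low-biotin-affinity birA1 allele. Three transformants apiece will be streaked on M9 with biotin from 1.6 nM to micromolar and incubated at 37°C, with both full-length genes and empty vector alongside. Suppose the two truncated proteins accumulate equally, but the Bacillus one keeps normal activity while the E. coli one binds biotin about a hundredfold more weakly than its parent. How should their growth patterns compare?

Let's start with what limits growth. We need enough biotin attached to acetyl-CoA carboxylase to make fatty acids. BM4092 depends on supplied biotin, and its own ligase uses it poorly, so the low-biotin plates ask whether our plasmid provides a better enzyme.

Could residual BirA1 activity make the truncations look better than they are? It will support growth as biotin rises, so the richest plates tell us little. But to erase the comparison, it would have to support good growth at the bottom of the range, exactly where this allele fails. We also have empty vector to show where host rescue begins.

Next, could extra copies compensate for weak binding? Partly, because below saturation more enzyme captures more biotin. We therefore shouldn't expect a hundredfold affinity loss to shift the growth threshold exactly a hundredfold. To hide it altogether, though, even the weakened enzyme would have to meet demand at 1.6 nM. With its dissociation constant pushed roughly into the micromolar range and only a medium-copy vector, that seems unlikely, and equal accumulation gives it no advantage over the Bacillus protein.

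So we expect Bacillus Δ2-65 to grow at or near 1.6 nM, much like its full-length parent. The E. coli truncation should grow poorly or not at all there, and improve as biotin rises, with a threshold nearer that of empty vector. At micromolar biotin, everything should grow. The lowest plates are the ones to score, and they should favour the Bacillus truncation as our compact ligase.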